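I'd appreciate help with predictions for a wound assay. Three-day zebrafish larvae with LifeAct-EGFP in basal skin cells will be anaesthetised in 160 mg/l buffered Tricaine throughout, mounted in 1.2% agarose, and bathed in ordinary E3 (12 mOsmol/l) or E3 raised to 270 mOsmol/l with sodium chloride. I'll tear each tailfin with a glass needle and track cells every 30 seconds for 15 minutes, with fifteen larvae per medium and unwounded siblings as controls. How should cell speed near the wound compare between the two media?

Larval skin separates interstitial fluid at roughly 270 to 300 mOsmol/l from very dilute water. Tearing it in ordinary E3 exposes nearby cells to a sharp fall in osmolarity and salt concentration. They swell, triggering signals that include ATP release, and basal cells extend actin-rich lamellipodia and crawl towards the wound. Raising the bath to 270 mOsmol/l with sodium chloride largely removes both the osmotic shock and the ionic gradient, although the mechanical injury remains.

Tricaine might seem a concern because it blocks voltage-gated sodium channels. However, this early response is driven locally in the epidermis and does not depend on nerve impulses, and both groups receive the same standard, buffered dose. The agarose is mostly water and lets salt pass readily, so it will not hide the difference between the baths. Frames every 30 seconds are frequent enough to follow a response that develops over minutes.

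In ordinary E3, expect movement to begin within the first minute or two, reach roughly a few micrometres per minute near the wound, and ease off towards the end of the recording. In the salt-supplemented medium, the wound edge may still contract, but there should be little lamellipodial crawling behind it. Unwounded siblings should stay nearly stationary in both media. Cell speed near the wound should therefore be clearly higher in ordinary E3, with cells in 270 mOsmol/l medium staying much closer to the unwounded baseline.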